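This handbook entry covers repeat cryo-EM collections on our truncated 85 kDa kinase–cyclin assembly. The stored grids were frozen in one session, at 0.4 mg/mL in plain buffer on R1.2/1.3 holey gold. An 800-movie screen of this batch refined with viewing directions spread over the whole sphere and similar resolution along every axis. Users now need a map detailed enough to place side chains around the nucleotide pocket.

Collect on the existing grids, untilted. Small kinase–cyclin assemblies can adopt one dominant orientation, probably by adhering to the air–water interface, and their maps then smear along that direction. That is when refreezing with a lysine-rich peptide additive is worth trying. This batch already covers the sphere and resolves evenly in 3D, so an additive has nothing to correct and could introduce density of its own.

1. Load the screened grid and spares from the same batch. Orientation depends on the construct and freezing conditions, so the screen speaks for this preparation.
2. Record an atlas and select intact squares with thin, clean ice. Small particles give little contrast, which thick ice reduces further.
3. Leave the stage at 0°. Tilting would lengthen the path through the ice to obtain views you already have.
4. Use 300 kV, pixels of about 0.5 Å and a total exposure of 70 electrons/Å². Fine sampling preserves detail, while dose weighting limits the contribution of damaged later frames.
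5. Vary the underfocus from 0.8 to 1.8 µm. Different images then fill one another's gaps in contrast transfer.
6. Run live 2D classification and 3D refinement, and inspect them after about 500 movies. This routine check catches poor squares while there is time to move.
7. Allow for tens of thousands of movies. With coverage already adequate, additional good particles improve the map in all directions.
8. Complete motion correction, CTF refinement and refinement of independent half-sets. Report directional as well as overall resolution, so that readers can judge the map.
9. Inspect local density before building the pocket, because mobile loops may be less well resolved than the core.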